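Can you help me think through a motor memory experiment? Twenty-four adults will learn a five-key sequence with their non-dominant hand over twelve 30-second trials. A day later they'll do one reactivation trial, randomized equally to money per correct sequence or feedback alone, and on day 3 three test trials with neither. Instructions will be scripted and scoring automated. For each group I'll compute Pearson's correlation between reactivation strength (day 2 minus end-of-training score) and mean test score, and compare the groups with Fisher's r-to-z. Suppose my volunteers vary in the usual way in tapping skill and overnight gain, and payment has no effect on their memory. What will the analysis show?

You should expect similar underlying correlations in the two groups and a nonsignificant Fisher test. The correlations will probably be modestly positive, because overnight gain carries into day 3, although test scores mostly reflect stable differences in tapping skill. If money simply speeds everyone up a little on day 2, that shifts the mean without changing the correlation.

With twelve per group, could one or two extreme people manufacture a difference? They can move r noticeably, but Fisher's test already allows for large sampling swings. The standard error of the difference is √(1/9 + 1/9), or about 0.47, so significance requires a gap of about 0.92 in z, equivalent to correlations of zero and 0.73. Inflating false positives substantially would take markedly heavy-tailed scores, which ordinary variation in tapping gives little reason to expect, and randomization favors neither group.

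So the null expectation stands. Your two r values may look quite different, perhaps 0.1 and 0.5, but roughly 95% of such experiments will find no significant difference between them.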